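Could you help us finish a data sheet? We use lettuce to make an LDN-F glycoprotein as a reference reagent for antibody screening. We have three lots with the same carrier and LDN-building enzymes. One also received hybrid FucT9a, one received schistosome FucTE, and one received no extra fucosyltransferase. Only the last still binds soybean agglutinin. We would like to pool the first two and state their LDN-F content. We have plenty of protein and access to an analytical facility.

Keep the lots apart, because matching lectin results can hide very different products. Binding disappears when LDN is fucosylated, but antennae without GalNAc do not bind either. FucT9a tends to give limited LDN-F, substantial fucosylated terminal GlcNAc and some truncated glycans. FucTE, like FucTD, tends to give mostly LDN-F. These expectations come from one carrier in Nicotiana benthamiana, so test them in lettuce as follows.

1. Blot equal amounts of all three lots with anti-LDN-F antibody. Weak staining in a lectin-negative lot suggests side products. Do not derive proportions from bands, since a minor motif can stain well.

2. Release each lot's glycans with PNGase A, label them with anthranilic acid, and record negative-mode mass spectra.

3. Digest with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together, then record the spectra again. Unfucosylated antennae are removed, while LDN-F and fucosylated GlcNAc both remain.

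4. Separate those survivors by mass, which is the decisive step. Expect m/z near 1030 + 203 × antennary HexNAc residues + 146 × fucoses + 132 × xyloses. With core xylose and fucose, single LDN-F falls at 1860 and fucosylated GlcNAc at 1657. A peak at 1714 may be LDN, two terminal GlcNAcs, or LDN-F without core fucose. Only the last should withstand digestion.

5. Divide each product's intensity by the total glycan intensity in the digested sample. Treat these shares as semiquantitative.

6. Confirm that the lot without added fucosyltransferase digested completely, and repeat the digestion if it did not. Check also that spectra and blot rank the lots in the same order.

7. Give LDN-F and fucosylated GlcNAc separate entries on the sheet, with a warning that the latter could contribute to binding by fucose-recognizing receptors. If you cannot obtain spectra, supply a qualitative description with no ratio.

If the lots differ, use the one richer in LDN-F as your reference.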